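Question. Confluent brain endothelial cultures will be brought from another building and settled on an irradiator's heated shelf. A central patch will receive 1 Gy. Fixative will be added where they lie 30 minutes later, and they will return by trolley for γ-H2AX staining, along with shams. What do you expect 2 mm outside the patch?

Model answer. The plan involves transport, which matters when a response depends on substances collecting in still liquid. Mixing can disperse them before they prompt the next cells to release more. This is probably why carrying partly irradiated endothelial cultures can reduce distant DNA damage.

For that loss to occur, however, the movement must fall between exposure and fixation. Here the first journey precedes any radiation-induced signal, and the second involves fixed cells. Throughout the interval that counts, the dishes are warm and stationary.

I therefore expect a modest excess of positive nuclei over shams, representing the undisturbed bystander response. Score the percentage positive at 2 mm, subtract the sham percentage, and report the difference as it stands.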